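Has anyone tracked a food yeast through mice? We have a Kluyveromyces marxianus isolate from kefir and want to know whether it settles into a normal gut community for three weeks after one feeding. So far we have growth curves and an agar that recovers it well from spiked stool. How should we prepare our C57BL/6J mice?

Keep them on chow and plain water, and pilot several cages first. Antibiotic preparation would disturb the community you care about.

Gavage once, house saline controls separately, and plate undiluted stool homogenate twice weekly and cecum on day 21. Plating 0.1 mL from 50 mg in 1 mL detects 200 CFU/g. Look for a lasting plateau in most mice, with negative controls.

Be prepared for clearance. Candida glabrata can persist near 10³ CFU/g of cecum after 10⁸ cells, but that comes from one facility, and elsewhere it can vanish within days. Your species needs its own check.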